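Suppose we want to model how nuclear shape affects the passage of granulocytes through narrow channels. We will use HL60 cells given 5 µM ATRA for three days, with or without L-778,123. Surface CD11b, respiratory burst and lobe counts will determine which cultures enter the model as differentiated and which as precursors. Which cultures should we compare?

Start from what each measurement requires. Surface CD11b needs transcription, translation and delivery to the membrane. A burst needs an assembled, activated oxidase. Lobes need nuclear remodeling. Each can therefore fail even after the granulocytic program starts.

With continuous L-778,123, all three are suppressed in these cells while granulocytic mRNAs climb strongly. Entering them as uninduced precursors would misclassify them.

It follows that we need an earlier readout. Quantify ITGAM, ITGB2 and JAML by RT-qPCR on Day 3, against untreated, drug-only and ATRA plus vehicle samples.

RNA cannot certify maturity, so we also need to see function emerge. The drug disrupts nuclear remodeling within the first day, and that effect outlasts its removal. Give 5 µM ATRA with drug for 24 hours, wash away both, and assay on Day 3 beside a matched ATRA-only pulse. Surface markers and burst develop while nuclei remain unlobulated.

The two pulsed cultures thus share granulocyte markers and burst activity but differ in lobulation. Use that pair for the channel comparison.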